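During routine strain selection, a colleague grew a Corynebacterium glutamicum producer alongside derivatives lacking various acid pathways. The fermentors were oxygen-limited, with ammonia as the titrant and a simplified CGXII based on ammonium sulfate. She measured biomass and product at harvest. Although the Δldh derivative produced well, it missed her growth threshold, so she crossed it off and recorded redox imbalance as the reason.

That threshold may have removed the eventual winner. Without urea, Δldh growth can be roughly halved, yet approach the parent's once urea is included. She should shortlist by product per dry biomass at a shared time, provided the titre is also worthwhile. Before assigning a cause, she should repeat both strains in replicate, with and without 5 g/L filter-sterilised urea, at equal oxygen supply. This check matters because the rescue rests on little evidence. If it works, fed-batch titre, yield and volumetric productivity in the supplemented medium should decide between them.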